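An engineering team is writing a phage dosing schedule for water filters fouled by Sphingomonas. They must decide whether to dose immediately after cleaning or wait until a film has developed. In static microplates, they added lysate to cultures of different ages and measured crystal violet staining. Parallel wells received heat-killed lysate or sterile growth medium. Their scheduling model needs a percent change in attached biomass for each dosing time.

**Question 1. Which wells should the model's inputs be calculated against, and why?**

Use wells given an equal volume of plain medium. Heat-killed lysate seems better matched, but it can raise biofilm on its own. Suppose, purely for arithmetic, that medium wells read 0.50, live wells 0.60, and heated wells 0.75. A 20% gain would enter the model as a 20% loss if heated wells were the reference. The team could then schedule doses just when they worsen fouling. True removal would be overstated too.

**Question 2. How should the team produce those inputs?**

They should start wells with 200 µL of culture at an OD600 of 0.15. Each strain and dosing time needs three groups, receiving 10 µL of live lysate (P, roughly 10^6 PFU), equally diluted heated lysate (H), or medium (U).

To represent early dosing, they treat different wells at 0, 3, and 6 hours and stain at hour 24. To represent late dosing, they treat day-old films and stain at intervals for up to another 24 hours. OD600 is recorded before staining.

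From blank-corrected means within each independent experiment, the model input is 100 × (P − U) / U. The heated lysate gets its own reported result, 100 × (H − U) / U.

**Question 3. What should they verify before adopting a schedule?**

They should examine H/U at each time, because evidence for the heated-stock effect is limited and inconsistent across laboratories. A heated reference divides the fold change by this ratio and is acceptable only when it is close to one.

Any surprising increase calls for a look at OD600 and microscopy for dead cells and extracellular DNA, since successful infection can accompany greater attachment. Comparing P with H tests the effect of heating without cleanly isolating infection. Crediting an effect to particles rather than debris requires purified phage or phage-free lysate.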